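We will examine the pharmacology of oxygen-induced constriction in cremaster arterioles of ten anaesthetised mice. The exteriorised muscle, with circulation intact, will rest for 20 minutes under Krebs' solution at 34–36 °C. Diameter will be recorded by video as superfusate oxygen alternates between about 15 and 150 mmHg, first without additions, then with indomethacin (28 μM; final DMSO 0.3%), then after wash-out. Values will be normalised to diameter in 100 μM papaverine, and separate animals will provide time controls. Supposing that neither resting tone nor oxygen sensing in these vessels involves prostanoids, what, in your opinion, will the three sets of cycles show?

I start with what the oxygen switch normally does. Raising superfusate oxygen from about 15 to 150 mmHg constricts cremaster arterioles, and lowering it lets them dilate again. Indomethacin at 28 µM should inhibit cyclooxygenase well, but if prostanoids contribute to neither resting tone nor oxygen sensing, that inhibition has nothing relevant to remove.

I then ask whether the treatment could act some other way. Indomethacin has effects beyond cyclooxygenase, including on other lipid-metabolising enzymes and calcium handling, but these generally become prominent at higher concentrations. DMSO can relax vessels, and 0.3% is roughly 40 mM, so I would allow for a small change in baseline. To alter the answer, either would have to remove a substantial part of the tone or constrictor capacity, which I think unlikely at these doses. Including the vehicle in the time controls would cover the solvent.

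I also consider the fixed order. An exteriorised muscle can gain tone as it recovers from surgery or lose reactivity as anaesthesia continues, and 20 minutes is a fairly short rest. Still, a healthy, warm, perfused preparation should sustain repeated oxygen responses, and the separate time controls would reveal drift large enough to resemble a drug effect. Indomethacin's inhibition may persist after wash-out, but that hardly matters when the inhibited pathway makes no contribution.

I expect three essentially matching sets of cycles. The arterioles should constrict at 150 mmHg and dilate again at 15 mmHg, with similar baseline diameters and response amplitudes, as fractions of the papaverine diameter, before indomethacin, during it and after wash-out. Any small drift should resemble that in the time controls.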